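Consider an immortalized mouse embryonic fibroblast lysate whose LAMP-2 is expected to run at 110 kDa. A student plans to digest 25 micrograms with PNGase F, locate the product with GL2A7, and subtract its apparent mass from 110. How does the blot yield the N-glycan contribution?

First test GL2A7 on digested and mock aliquots, alongside a digestion-tolerant LAMP-1 antibody. Subtraction requires a band position, and a band requires both protein on the membrane and antibody binding. The calculation assumes that both survive digestion, yet here GL2A7's signal disappears. Outcomes vary between labs, hence the test. A visible mock shows that handling preserves detection, and shifted LAMP-1 shows that the enzyme acted. A blank despite both leaves nothing to subtract, so respond by trying an antibody validated on deglycosylated LAMP-2.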